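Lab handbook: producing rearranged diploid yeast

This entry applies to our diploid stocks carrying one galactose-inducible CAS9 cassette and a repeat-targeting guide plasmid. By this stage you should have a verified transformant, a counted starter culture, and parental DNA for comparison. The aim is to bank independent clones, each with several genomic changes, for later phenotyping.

1. Switch from galactose to glucose after two to four hours. Days of induction kill almost every cell yet give a similar yield, around three alterations per clone besides aneuploidy.
2. If induction ran for days, genotype CAS9 and bank the negatives too. Most survivors lose it, probably through cutting itself, and still carry alterations.
3. Log the event that removed CAS9 separately, because it was selected.
4. Cure the guide plasmid to stop leaky cutting.
5. Sequence a few clones first, because the expected yield rests on sparse evidence.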